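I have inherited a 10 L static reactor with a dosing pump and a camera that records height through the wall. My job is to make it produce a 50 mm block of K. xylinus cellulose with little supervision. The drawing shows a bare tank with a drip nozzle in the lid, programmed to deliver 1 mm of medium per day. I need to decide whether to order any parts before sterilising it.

I need an anchor. However accurately the pump doses, a millimetre daily can flood a floating pellicle as it gets heavier, and the camera would record accumulating loose sheets as growth. I will order a rigid, level insert of woven stainless mesh with 1 mm openings. Cellulose must grow into the weave: it cannot grip at about 0.2 mm, and at 2 mm I would sacrifice more when peeling. I will fill exactly to the insert and keep the pump off until the first pellicle has formed within it.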